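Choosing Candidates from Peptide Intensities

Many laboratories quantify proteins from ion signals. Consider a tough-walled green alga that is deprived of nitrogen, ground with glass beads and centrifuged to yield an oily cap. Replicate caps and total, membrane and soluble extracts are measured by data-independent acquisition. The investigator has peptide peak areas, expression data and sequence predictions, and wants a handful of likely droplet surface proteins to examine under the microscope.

A quick list of enriched proteins could omit the principal coat protein itself, and might persuade the investigator to discard usable material. Intensity ratios, like count ratios, compare shares of samples, and in a crude cap a true resident's share may be no greater than in any control. Judge the isolate by intact, stainable droplets and a plentiful marker. Do not calibrate on that marker's fold change.

To estimate abundance, divide each protein's summed intensity by its number of theoretically observable peptides, normalize to the sample total, and average the replicates. Among proteins identified by multiple peptides and found in every cap, the highest tenth qualify outright. Exclude plain contaminants and work downward. Enrichment over all controls separates comparable candidates, but several abundant, unenriched ones should remain. Neither a starvation response nor a hydrophobic segment outranks abundance, since residents may have neither.

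Support for this ordering is slight and comes from spectral counting. Check it by imaging each fusion beside a neutral lipid dye, and anticipate more failures than successes.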